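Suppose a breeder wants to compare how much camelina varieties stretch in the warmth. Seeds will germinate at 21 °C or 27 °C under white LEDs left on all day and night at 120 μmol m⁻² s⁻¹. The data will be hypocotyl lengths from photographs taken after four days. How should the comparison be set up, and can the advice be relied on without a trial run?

Each warm length is a cool baseline plus an increment, so the response is 100 × increment/baseline. Bright light seems helpful because it shortens the baseline. That reasoning holds only if the increment survives.

In Columbia Arabidopsis warmed from germination in continuous white light, most of it disappears. The response is roughly 150% at 10 μmol m⁻² s⁻¹ but only 20% at 100, largely owing to the photoreceptor CRY1. If camelina behaves similarly, responsive varieties could all look insensitive.

It follows that you should establish the increment before comparing varieties. Grow one reference variety at both temperatures, at 120 and at 10, using the intended lamps and timing. Record millimeters as well as percentages.

You can rely on the arithmetic and on the logic of this check without a trial. The suppression and its relief by dimming are established for Arabidopsis, but neither they nor the numbers can be assumed for camelina.

Run the pilot, then. Keep 120 if the response is strong, and adopt 10 if only dim light works. If both are weak, retest in 8-hour days before sowing the collection.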